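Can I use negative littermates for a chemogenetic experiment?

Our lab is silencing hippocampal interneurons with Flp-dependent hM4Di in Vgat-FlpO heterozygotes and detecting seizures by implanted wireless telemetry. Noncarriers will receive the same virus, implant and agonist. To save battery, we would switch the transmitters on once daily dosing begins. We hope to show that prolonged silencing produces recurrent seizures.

Best answer: Switch them on earlier, and add unsilenced carriers. This line can seize after surgery alone, so your comparison could credit silencing with seizures that were already happening. How widely this occurs is uncertain, and a baseline will check your colony.

Randomize carriers to hM4Di plus agonist, hM4Di plus vehicle, or reporter plus agonist. Following two weeks of recovery, record continuously for at least seven days before dosing, then throughout treatment. Attribute to silencing only the mean rise in seizure frequency beyond that in carrier controls. Mice already seizing can demonstrate only aggravation.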